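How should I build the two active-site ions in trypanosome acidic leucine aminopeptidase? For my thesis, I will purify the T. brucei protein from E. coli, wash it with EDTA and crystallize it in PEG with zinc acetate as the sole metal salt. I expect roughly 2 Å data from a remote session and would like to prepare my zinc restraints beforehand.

Record X-ray fluorescence before building any zinc, exciting the crystal and a loop of mother liquor at 0.98 Å. Despite your preparation, this enzyme can contain what is most likely manganese, and a single anomalous map won't tell you.

Zinc above the blank, without other transition metals, justifies zinc at strong peaks with suitable geometry. For any other outcome, collect from that crystal at 0.98 and 1.305 Å and compare anomalous maps. Zinc peaks collapse at 1.305 Å, while manganese peaks grow. Other metals' peaks grow too, so choose your element using the spectrum and maps together.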